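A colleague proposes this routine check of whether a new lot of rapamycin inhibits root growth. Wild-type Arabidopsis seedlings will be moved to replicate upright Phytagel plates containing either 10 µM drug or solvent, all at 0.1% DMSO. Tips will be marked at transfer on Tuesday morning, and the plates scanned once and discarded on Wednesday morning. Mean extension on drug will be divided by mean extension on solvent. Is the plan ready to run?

A root's total extension adds together everything that happened between the mark and the scan, so it understates inhibition when that interval includes a long stretch of recovery. This is a real problem in six-day assays with this drug, dose and medium. Wild-type inhibition disappears after one or two days, and the final total shows almost no effect. Such runs need daily marks, with each day's growth compared against that day's control.

This plan, however, runs only from Tuesday morning to Wednesday morning. Its single interval falls in the period when rapamycin acts, and there are no later days of normal growth to dilute the result. That holds whatever makes the effect fade afterwards. Marking at transfer also excludes root made before treatment, and the solvent is properly matched.

The purpose is only to see whether the new lot inhibits growth, which the proposed ratio answers directly. Run the plan as written, and record the 24-hour ratio and its variation among plates beside the lot number.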